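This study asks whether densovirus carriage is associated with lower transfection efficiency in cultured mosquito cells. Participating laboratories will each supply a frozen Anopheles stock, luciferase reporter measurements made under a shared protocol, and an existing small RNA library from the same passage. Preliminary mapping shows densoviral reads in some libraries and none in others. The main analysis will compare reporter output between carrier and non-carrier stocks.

Group assignment will rest on direct testing of every stock. Read counts are unsuitable because infected stocks of a single line can yield either abundant viral small RNAs or essentially none. Treating empty libraries as negatives could put carriers in the comparison group and distort the association. The frequency of such misses is unknown, so no numerical correction will be attempted.

Random-primed cDNA from total RNA will be tested for two densoviral amplicons and a host ribosomal protein gene, with positive, no-template and no-reverse-transcriptase controls. Untreated, DNase-treated and RNase-treated aliquots will distinguish transcripts, which resist DNase and require reverse transcription, from DNA, which resists RNase. Where antisense piRNAs map to a limited segment, regions outside it will be tested to address possible integration.

Stocks with two confirmed positive amplicons will count as carriers regardless of their libraries. Controlled negatives will form the comparison group. Untested or discordant stocks will remain undetermined and be excluded until resolved. Reporter output will be compared only after these assignments are fixed, with small RNA response reported as a separate variable.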